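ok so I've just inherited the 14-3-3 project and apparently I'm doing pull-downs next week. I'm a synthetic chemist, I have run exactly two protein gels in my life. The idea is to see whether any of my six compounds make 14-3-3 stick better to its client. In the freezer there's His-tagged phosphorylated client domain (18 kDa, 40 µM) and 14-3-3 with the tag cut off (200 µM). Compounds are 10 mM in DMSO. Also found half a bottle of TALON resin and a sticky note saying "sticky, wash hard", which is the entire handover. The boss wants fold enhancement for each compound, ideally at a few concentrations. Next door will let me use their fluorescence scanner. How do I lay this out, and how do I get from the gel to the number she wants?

Catch the client on TALON and measure how much 14-3-3 comes with it. First run a pilot with 0.3 to 20 µM 14-3-3, and pick a concentration giving about 20% of maximum binding, leaving room for enhancement.

Use 100 µL reactions containing 2 µM client in 25 mM HEPES pH 7.5, 150 mM NaCl, 10 mM imidazole and 0.05% Tween-20. Avoid EDTA and DTT, which ruin TALON. Test compounds at 10, 30 and 100 µM, all at 1% DMSO, watching for precipitation. Include no-client and client-only controls with DMSO and each top dose.

Incubate for 30 minutes, add 10 µL of rinsed, settled resin and rotate cold for another 30. Wash three times with 500 µL buffer, spinning briefly at 700 g. Despite the note, wash quickly, since weak complexes fall apart. If background is high, try 20 mM imidazole. Elute in 30 µL buffer with 200 mM imidazole.

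Heat with SDS sample buffer and run half on a 15% gel, with two DMSO-only reactions per gel. Stain with SYPRO Ruby, scan without saturation and measure bands in Fiji (14-3-3 is near 28 kDa).

Subtract the matching no-client 14-3-3 signal, then divide by the average DMSO signal, corrected the same way. That is your fold enhancement. Report the mean and standard deviation from three separate days, with client recovery alongside. Only normalize each lane to its client band if that band matches the client-only controls apart from random scatter. Bound 14-3-3 may help the client survive the washes, and dividing would then cancel part of your enhancement.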